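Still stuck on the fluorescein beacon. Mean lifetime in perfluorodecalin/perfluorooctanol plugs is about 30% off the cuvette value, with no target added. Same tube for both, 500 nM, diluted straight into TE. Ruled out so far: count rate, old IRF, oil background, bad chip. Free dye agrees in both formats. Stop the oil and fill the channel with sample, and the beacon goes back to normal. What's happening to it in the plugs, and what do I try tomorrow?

My best bet is too little salt. TE has almost none, and in perfluorodecalin/perfluorooctanol plugs, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette. The interface is probably responsible, though the mechanism is uncertain. The labels may stick to a poorly passivated plug surface, changing how dye and quencher meet. The other candidate is a little perfluorooctanol dissolving into the plugs and loosening the stem directly. Both fit normal free dye and recovery when the oil stops, and opening would lengthen the lifetime.

Tomorrow, fix the buffer first. Use 10 mM Tris at pH 8 with 150 mM NaCl and 3 to 5 mM MgCl2, heat the beacon to 90 °C for two minutes before adding the magnesium, and let it cool in the dark. Use that buffer in every aqueous inlet so that mixing doesn't dilute the salt. Compare cuvette and plugs again in that buffer, since the cuvette value may move too. Your beacon may need more than 150 mM, so if a gap remains, step the salt up in both formats until lifetimes and amplitudes agree.

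Meanwhile, shake some TE with your carrier, spin it, take off the clear aqueous layer and make up the beacon in that. If the cuvette lifetime shifts, something dissolved is responsible, and it's worth checking the pH, as fluorescein responds below about 7.5. If it stays normal, suspect the interface. Bright rims on stationary plugs, or a gap that shrinks with bigger plugs or 2 µM beacon, would support that.

If salt doesn't close the gap, or your assay needs low salt, drop the perfluorooctanol and use 1 to 2% PEG-based fluorosurfactant in HFE-7500 or FC-40, which addresses both causes. If you can borrow some, have it ready tomorrow. Avoid plain carboxylic acid Krytox, whose charged surface can bind DNA when magnesium is present. If you're stuck with the present oil, try 0.05% Tween 20 in the sample and check that the plugs still form cleanly.

Once the formats agree, add a fivefold excess of target to confirm that the beacon still opens, and compare that decay in both formats too. A small, reproducible offset is workable if you calibrate closed and open states in plugs.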